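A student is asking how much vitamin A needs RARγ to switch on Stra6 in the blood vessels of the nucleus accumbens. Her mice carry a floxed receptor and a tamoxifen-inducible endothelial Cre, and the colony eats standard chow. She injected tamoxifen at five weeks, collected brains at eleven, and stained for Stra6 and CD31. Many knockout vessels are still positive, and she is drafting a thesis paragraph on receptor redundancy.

Standard chow is rich in vitamin A, so Stra6 was already induced when the receptor was deleted.

**1. Why does the staining fail to establish redundancy?**

Earlier expression can linger for weeks and look receptor-independent, so even a long wait is unreliable. Surviving protein is a plausible but unproven explanation.

**2. What schedule answers her question?**

She should delete before inducing. Dams receive vitamin A-free food from embryonic day 14, and pups are weaned onto it, with growth and health monitored. At four weeks, knockouts and Cre-negative littermates get 2 mg tamoxifen intraperitoneally daily for three days. At five weeks, they switch to matched food containing 14,000 IU/kg vitamin A, which restores control expression by collection at six weeks. Some mice of each genotype stay depleted to confirm a low baseline.

**3. How is dependence estimated?**

She measures the percentage of CD31-positive length that is Stra6-positive, scoring strong and weak staining separately. Induction is refed minus depleted signal, and dependence is 1 − (knockout induction / control induction). Crediting other receptors with any remainder requires verified deletion.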